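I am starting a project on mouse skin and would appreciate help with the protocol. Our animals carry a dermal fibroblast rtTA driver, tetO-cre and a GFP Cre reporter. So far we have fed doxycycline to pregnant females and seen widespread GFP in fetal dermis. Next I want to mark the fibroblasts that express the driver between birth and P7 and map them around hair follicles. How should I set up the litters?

Plan to inject the newborns themselves. Your fetuses received the drug across the placenta, whereas nursing pups depend on milk, which probably supplies too little. Injecting the mother would leave you relying on that same route.

Use drug-free food throughout pregnancy. On the day of birth, give each pup doxycycline at 100 mg/kg intraperitoneally through a 30-gauge or finer needle, watching for leakage. With 10 mg/mL in sterile saline, a 1.4 g pup needs 14 µL. Put the mother on 625 mg/kg doxycycline chow that day and leave her on it until P7. GFP will then record driver activity across the whole week.

The support for this schedule is limited and comes from lung, and maternal dosing might be enough for your driver in skin. Pilot it alongside a litter given chow alone and undosed pups of the same genotype. In each group, stain for the protein your driver represents and score the fraction of positive cells that carry GFP. Undosed skin should contain only rare green cells.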